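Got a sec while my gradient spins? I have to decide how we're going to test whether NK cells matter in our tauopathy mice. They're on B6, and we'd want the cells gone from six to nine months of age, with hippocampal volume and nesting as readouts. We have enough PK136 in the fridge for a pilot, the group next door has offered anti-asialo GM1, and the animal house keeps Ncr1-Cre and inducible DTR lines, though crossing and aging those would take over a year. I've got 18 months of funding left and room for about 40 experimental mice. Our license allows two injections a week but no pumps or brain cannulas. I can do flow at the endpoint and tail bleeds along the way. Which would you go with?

I'd go with PK136. The DTR cross would eat your funding, and anti-asialo GM1 also hits basophils and activated CD8 T cells, which matters in tauopathy.

- Pilot 200 µg intraperitoneally weekly for a month in a few spare mice, checking brain as well as blood. Go twice weekly if cells rebound.
- Randomize 16 tauopathy mice each to PK136 or mouse IgG2a isotype, balanced by sex, plus eight wild types. Score blind, and expect to detect only differences of about one standard deviation.
- Bleed monthly and count CD3−NKp46+ cells, because PK136 masks NK1.1.

Order about 50 mg of each antibody, low endotoxin. PK136 also depletes ILC1s and some NKT cells, so keep anti-asialo GM1, which largely spares NKT cells, for confirming a positive result. Microglia and macrophages may gain NK1.1 during neurodegeneration and become targets too. That's uncertain in tauopathy, so stain them for NK1.1 in your isotype group before crediting NK cells.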